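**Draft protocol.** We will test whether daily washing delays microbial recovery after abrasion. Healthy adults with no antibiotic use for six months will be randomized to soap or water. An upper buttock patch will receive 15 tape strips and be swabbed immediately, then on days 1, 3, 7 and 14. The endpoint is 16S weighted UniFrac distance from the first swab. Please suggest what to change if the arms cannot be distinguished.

**Comments.** Recent antibiotics would ordinarily be a concern, but the entry criteria exclude them. More troubling is that the whole endpoint rests on a sample taken from a place just cleared. Methods that report proportions can return a full composition even when the only input is trace contamination, and distances from that composition say little about recovery.

Because bacteria are concentrated in the outer layers, about 15 strips can put their DNA below detection at this site. Both arms would then appear far from baseline, possibly hiding a real effect of soap. Recruiting more volunteers would not repair that. The limit has not been consistent between laboratories, so establish yours and set the reference depth independently of the injury:

1. With the study's tape and pressure, measure 16S load by qPCR after 0, 5, 10 and 15 strips. Select the deepest level reliably above blanks, probably about 10.
2. On one buttock, prepare separate 2 cm² patches at 0, 5 and 10 strips, adjusted accordingly. Give each about 50 firm strokes with a moistened swab.
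3. On the other, strip four patches 15 times without swabbing first. Sample an unused one at each follow-up.
4. Confirm that every baseline exceeds air-exposed swabs, and compare arms by distance to each participant's surface and deep baselines.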